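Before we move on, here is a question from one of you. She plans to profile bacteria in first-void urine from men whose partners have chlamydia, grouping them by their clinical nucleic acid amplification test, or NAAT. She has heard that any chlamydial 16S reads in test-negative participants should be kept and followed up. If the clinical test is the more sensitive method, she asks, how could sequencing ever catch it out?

The reason is unsettled. What we do know is that in young, high-risk women, vaginal V4 sequencing can find Chlamydia trachomatis DNA after a negative Aptima Combo 2 result. The evidence is a handful of cases confirmed in separate specimens. That confirmation matters, because reads straying between sequencing libraries cannot turn another swab positive.

Two general principles make this less surprising. Clinical sensitivity depends on what the sample collects as well as on the detection limit. And as prevalence rises, a larger share of negative results are false. Neither establishes what went wrong for these women, whose DNA could also be left from cleared infection or recent exposure.

Male urine lies outside that evidence, so she should regard each discordant result as a lead. She should bank a separate specimen from every man. For test-negative men with reads, she should assay it by triplicate qPCR, preferably for a non-16S gene, beside extraction blanks. Real chlamydial DNA should amplify repeatedly while the blanks stay negative. Men with that result go into her positive group, and the rest remain flagged controls.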